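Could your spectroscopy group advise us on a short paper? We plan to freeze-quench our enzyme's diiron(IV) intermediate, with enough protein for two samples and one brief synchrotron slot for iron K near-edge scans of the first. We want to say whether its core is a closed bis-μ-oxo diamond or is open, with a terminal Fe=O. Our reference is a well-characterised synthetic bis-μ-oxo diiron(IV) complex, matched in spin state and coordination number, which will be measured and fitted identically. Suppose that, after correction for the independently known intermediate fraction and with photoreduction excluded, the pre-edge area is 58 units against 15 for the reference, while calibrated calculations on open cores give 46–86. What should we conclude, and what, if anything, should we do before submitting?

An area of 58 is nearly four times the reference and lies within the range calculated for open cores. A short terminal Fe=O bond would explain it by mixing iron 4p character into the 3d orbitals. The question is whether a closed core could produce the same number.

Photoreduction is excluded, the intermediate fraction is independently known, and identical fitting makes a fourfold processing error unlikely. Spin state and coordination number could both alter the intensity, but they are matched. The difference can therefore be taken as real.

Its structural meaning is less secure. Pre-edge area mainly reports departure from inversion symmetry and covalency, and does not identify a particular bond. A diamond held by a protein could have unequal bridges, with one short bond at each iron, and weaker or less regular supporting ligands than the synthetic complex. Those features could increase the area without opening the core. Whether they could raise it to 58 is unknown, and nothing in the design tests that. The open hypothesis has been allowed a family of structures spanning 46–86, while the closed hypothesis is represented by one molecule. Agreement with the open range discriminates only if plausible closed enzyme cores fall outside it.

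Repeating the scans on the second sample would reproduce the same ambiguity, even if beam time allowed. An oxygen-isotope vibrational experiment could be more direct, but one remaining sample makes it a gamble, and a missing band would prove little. Further calculated areas would not settle it either, since a bright closed model leaves both answers standing, while dim ones might only mean that the right distortion was never tried. A very short bridge opposite a weak bond mixes in 4p character much as a terminal oxo does, so it might supply the whole excess.

What, then, must differ between the two structures? Two oxo bridges hold the irons within about 3 Å, whereas an open core should place them appreciably farther apart. Extended X-ray absorption fine structure measures that distance, but needs more than the brief slot available. Mössbauer spectroscopy needs no synchrotron and leaves the sample intact. A diamond with its short bonds concentrated on one iron should give two distinct sites, so a single narrow doublet would count against it. Two doublets would not prove closure, because open cores can also have unequal irons.

The second sample should therefore be made with iron-57, measured by Mössbauer, and kept frozen until beam time is obtained for the Fe–Fe distance. Similar irons and a long separation would, with the intense pre-edge, support an open core, while a short separation would point to a diamond. On the area alone, the paper should report that at least one iron is strongly distorted from inversion symmetry and leave the topology unassigned.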